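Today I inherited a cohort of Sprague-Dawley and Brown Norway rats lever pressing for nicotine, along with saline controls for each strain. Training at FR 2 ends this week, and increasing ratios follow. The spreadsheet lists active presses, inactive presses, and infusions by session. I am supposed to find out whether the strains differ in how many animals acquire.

Rats can take substantial nicotine at low ratios yet favor the active lever only once infusions cost more. Cutting them now could exaggerate my strain difference. I will advance every patent rat whose three-session intake exceeds the upper 95% confidence limit of its strain's concurrent saline mean, which captures background pressing as no fixed cutoff can. Those first reaching 2:1 active to inactive presses during a preselected escalation window will count as late acquirers, with no second intake test. The evidence is sparse, so I will report acquisition with and without them.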